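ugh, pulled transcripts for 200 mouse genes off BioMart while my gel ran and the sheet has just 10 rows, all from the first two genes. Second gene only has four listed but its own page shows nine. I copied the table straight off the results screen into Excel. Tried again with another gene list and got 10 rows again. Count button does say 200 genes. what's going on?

You've copied BioMart's preview, which shows just 10 rows by default. That's why the second gene stops at four transcripts and the other list also gave 10 rows. The count of 200 means your gene list was recognised.

1. On the Results page, find "Export all results to" and choose File and TSV.

2. Tick "Unique results only" and click Go.

3. Bring the download into Excel through Data, then From Text/CSV, setting the gene name column to Text so that no symbols get turned into dates.

You should now see all nine transcripts for that second gene, and well over 200 rows in total, because Count reports genes rather than transcripts. If you want transcripts per gene, export only gene ID, gene name and transcript ID, then make a pivot table. Extra attributes such as GO terms repeat transcripts across rows and would inflate your counts.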